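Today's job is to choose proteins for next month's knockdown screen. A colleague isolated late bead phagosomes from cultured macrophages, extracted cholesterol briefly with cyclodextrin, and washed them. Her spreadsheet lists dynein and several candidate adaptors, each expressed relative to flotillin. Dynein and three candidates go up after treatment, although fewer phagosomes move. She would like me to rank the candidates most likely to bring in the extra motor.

First I must requantify everything per phagosome. I will read each suspension at 600 nm, convert to bead concentration with a standard curve, and load equal bead numbers. Using exposures in the linear range, I will divide each treated band by its own control band, including flotillin and Rab7.

The reason is that this extraction can remove roughly half of both markers and leave dynein behind, even though Rab7 recruited it. Anything that simply stays put then appears to double. Her three candidates may have risen for that reason alone. Besides, where would isolated organelles in buffer get more dynein?

The reduced movement needs no change in motor number, because retained dynein can lose the clustering that helps it pull as a team. Coded confocal images of 20 or more phagosomes per group should show whether the rim signal becomes smoother at the same average brightness.

Not every lab sees this retention pattern, so our own reloaded blot must decide. If dynein per bead is flat, there is no extra recruitment to screen for, and I will advise against ordering the knockdowns.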